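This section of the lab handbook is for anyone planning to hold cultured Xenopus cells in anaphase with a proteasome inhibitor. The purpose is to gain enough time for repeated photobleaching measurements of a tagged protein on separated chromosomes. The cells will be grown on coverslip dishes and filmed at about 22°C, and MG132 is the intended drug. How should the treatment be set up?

The interval between adding MG132 and anaphase onset can decide whether a cell arrests, and the right interval differs between systems. With 20 µM, human U2OS and hTERT-RPE1 cells at 37°C arrest when dosed at onset or 1–2 minutes before. Drosophila S2 cells at 25°C exit after onset dosing, probably because inhibition builds slowly, but arrest if they enter anaphase 30–60 minutes after addition. Copying either schedule into frog cells is a gamble, so measure the interval first.

1. Set up a drug dish and a vehicle dish with the medium, coating and temperature you will use for photobleaching. Any of these might affect timing.
2. Mark many metaphase cells in drug-free medium and acquire one round of images. You need spare cells because some may never leave metaphase.
3. Add MG132, taking 20 µM as a starting dose, and note the time. The cells will reach anaphase at different moments, giving you a range of lead times.
4. Film for several hours. Score anaphase arrest when chromatids stay separated and condensed long after controls have exited. Use the whole movie, because arrested cells can revert to a metaphase-like appearance.
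5. Plot each outcome against the time from dosing to anaphase onset. This is the most important step, as a pooled percentage would hide the window.
6. Read the plot. Arrest in cells dosed right at onset means that onset dosing will do. Normal exits followed by later anaphase arrests confirm a lag and show the window. If there are only metaphase arrests, try dosing single cells at onset, since the lead may have been too long. If there is no arrest at all, suspect inactive drug or too low a dose.
7. Repeat the pilot if you change the inhibitor or concentration, since the window may move. Otherwise, adopt the schedule that worked and bleach only cells that fall within it.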